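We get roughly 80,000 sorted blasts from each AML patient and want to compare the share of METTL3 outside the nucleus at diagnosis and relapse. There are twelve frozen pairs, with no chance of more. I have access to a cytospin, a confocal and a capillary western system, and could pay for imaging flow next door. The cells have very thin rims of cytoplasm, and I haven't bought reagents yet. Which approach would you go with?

I'd pay for imaging flow. It measures thousands of cells, lets you gate out dead ones and avoids cytospin distortion. Fractionating 80,000 thawed blasts for capillary western risks nuclear leakage that would mimic your result.

1. Buy Proteintech 15073-1-AP for METTL3, a bright secondary, CD45 for the outline, a fixable viability dye and DAPI. Avoid Abcam ab195352, which passes knockdown validation but barely stains cytoplasmic METTL3. Performance in blasts needs checking, so confirm specificity in both compartments by knockdown in an AML line, and check cytoplasmic staining there against fractionation or tagged METTL3 before thawing any pairs.
2. Rehearse with 80,000 frozen cells, ideally spare primary blasts, aiming for at least 2,000 focused, live singlets.
3. Thaw each pair together with a reference aliquot. Stain for viability and CD45, fix in 4% formaldehyde for 15 minutes and permeabilize in 0.1% Triton before adding the METTL3 antibody. Use low-bind tubes, BSA and few washes to limit losses.
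4. Acquire in about 25 µl at 60x on low speed, with single-color controls from the cell line.
5. Measure the fraction of signal outside a slightly dilated nuclear mask and compare the twelve paired medians. Nuclear blur makes this a relative measure, so check that differences survive changing the dilation and don't simply track cytoplasmic area.

If the rehearsal loses too many cells or can't resolve the rim, settle cells onto poly-L-lysine glass and take 63x confocal stacks of about 200 per sample. That is slower but sharper.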